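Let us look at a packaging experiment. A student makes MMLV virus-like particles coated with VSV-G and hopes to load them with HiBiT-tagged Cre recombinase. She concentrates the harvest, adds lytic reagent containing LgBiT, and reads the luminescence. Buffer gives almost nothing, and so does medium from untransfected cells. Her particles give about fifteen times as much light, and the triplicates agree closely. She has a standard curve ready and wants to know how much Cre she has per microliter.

Before she touches that curve, ask what her blanks are missing. Neither contains particles. MMLV particles bearing VSV-G can give light in this assay with no HiBiT present, for reasons that remain unproven. With scarce cargo, that could be her whole reading, and it can replicate tightly and dilute linearly.

So she makes about three independent preparations with untagged Cre alongside her tagged particles, concentrates them identically, and measures particle content by p30 ELISA. She reads everything undiluted, tenfold diluted and hundredfold diluted, on one plate with buffer and standards.

After subtracting buffer, and staying in the linear range, she calculates S = T − U × (Pt/Pu). T and U are the tagged and untagged readings, and Pt and Pu are their particle inputs. Only if S exceeds three standard deviations of the untagged preparations at that input does she convert it to an amount. Otherwise, Cre is undetected above particle background.

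A weak positive needs a Cre immunoblot. Calling it packaged also takes protease protection or fractionation, with untagged particles treated alike.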